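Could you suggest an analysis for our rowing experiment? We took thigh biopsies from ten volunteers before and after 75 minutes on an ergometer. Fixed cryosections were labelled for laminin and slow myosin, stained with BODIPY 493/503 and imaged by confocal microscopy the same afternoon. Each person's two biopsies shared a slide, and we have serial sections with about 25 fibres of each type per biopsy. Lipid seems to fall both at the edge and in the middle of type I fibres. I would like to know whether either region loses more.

You can go ahead with the ordinary regional comparison on these images. The time to hold back is when a regional result rests on Oil Red O, which shifts signal towards the fibre edge and can miss central losses. Your sections were stained with BODIPY, the dye you would use to check such a result, so there is no reason to restain them. Imaging on the same day also avoids the decline in droplet counts that can occur over a few days.

1. Trace each fibre from its laminin outline and assign its type from the myosin label.
2. Divide it into a 2 µm peripheral band and the remaining centre. Repeat with a 5 µm band, since the narrower one may better represent the subsarcolemmal pool and your answer could depend on the width.
3. Apply uniform thresholds and calculate content as 100 × stained area / region area. Record droplet density and size as well.
4. Average by region and fibre type within each biopsy. Your fibre count exceeds the starting minimum of 13 per type, and repeated subsampling will show whether the means have settled.
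5. Measure the same fibres across serial sections and calculate the coefficient of variation as 100 × SD / mean. Expect a value somewhat above 5%, and check that your percentage changes exceed your own figure.
6. For each fibre type, test the region-by-time interaction, treating both factors as repeated within volunteers. This answers your question directly, whereas significance in only one region would not.
7. Report each region's change with its confidence interval, together with your excitation wavelength and emission window.

If both regions fall and there is no clear interaction, report depletion in both with no detectable regional preference. Describe the measurement as BODIPY-stained lipid, because this dye, although preferable, has not been proven free of bias.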